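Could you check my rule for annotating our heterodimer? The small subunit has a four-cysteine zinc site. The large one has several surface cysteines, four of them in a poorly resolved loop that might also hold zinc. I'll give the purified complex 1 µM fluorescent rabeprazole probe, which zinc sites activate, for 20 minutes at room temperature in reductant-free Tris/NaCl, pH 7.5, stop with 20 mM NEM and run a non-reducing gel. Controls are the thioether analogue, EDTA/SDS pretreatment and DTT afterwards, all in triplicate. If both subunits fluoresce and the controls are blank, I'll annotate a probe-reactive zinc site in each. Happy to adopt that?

Tris at pH 7.5 should keep acid activation of rabeprazole slow over 20 minutes, and its weak zinc binding is unlikely to strip a four-cysteine site. Leaving out reductant preserves the disulfide adduct, while 20 mM NEM should cap free thiols and limit scrambling when you denature. Those choices look sound.

The probe itself does more than mark the place where it was activated, though. It becomes a thiol-reactive species that may be captured by a zinc ligand or may reach another cysteine nearby. Even once captured, it is a mixed disulfide that a neighbouring thiol can attack. Your large subunit holds several surface cysteines in the same complex as a known zinc site, and they are free throughout the incubation. The small subunit could therefore do all the activating while both end up fluorescent. Using only 1 µM probe limits reactions through bulk solution, but not transfer within a complex, and NEM arrives too late to prevent that.

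Would the controls expose it? The thioether cannot be activated, so it is blank either way. DTT removes a disulfide-linked label wherever it sits. EDTA/SDS destroys the known site along with any second one, and separates the subunits too. One zinc site with transfer thus predicts the same gel as two independent sites, in all three replicates. Mutating the loop wouldn't settle it either, since those cysteines could simply be the recipients.

I wouldn't adopt the rule as written. Add one comparison, using a complex whose small-subunit zinc ligands are mutated and which still purifies as a folded heterodimer, run with your existing controls. If the large subunit still labels comparably, you have good grounds to annotate its own probe-reactive zinc site, with the loop as the likely but unproven location. If its labelling disappears, or the mutant won't assemble, annotate only the small subunit's site and describe the large one as labelled within the complex, leaving its zinc status open.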